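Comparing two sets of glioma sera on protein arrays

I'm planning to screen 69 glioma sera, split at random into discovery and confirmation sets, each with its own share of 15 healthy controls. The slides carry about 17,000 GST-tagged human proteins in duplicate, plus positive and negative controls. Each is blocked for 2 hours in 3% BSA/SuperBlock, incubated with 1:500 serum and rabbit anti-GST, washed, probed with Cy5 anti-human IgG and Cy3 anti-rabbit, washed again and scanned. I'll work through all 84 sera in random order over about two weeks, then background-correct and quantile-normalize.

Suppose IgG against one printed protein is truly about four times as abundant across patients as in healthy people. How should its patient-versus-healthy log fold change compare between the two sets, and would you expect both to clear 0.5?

Let's start with what we'd see on a perfect slide. Four times as much IgG gives a log2 fold change of 2. Residual background and some saturation usually compress that, so for a spot comfortably above background we might see roughly 1 to 2. Quantile normalization should preserve most of it, because one protein moving up the ranks barely disturbs a distribution of 17,000.

Now, could slides and processing days write their own profiles onto the sera? They can certainly change brightness, but normalization removes most slide-wide differences. What remains is specific to individual spots, such as printing variation. Since we run the sera in random order, that should fall on patients and controls alike, adding scatter without favouring either group. To drag an observed 1.5 below 0.5, it would have to produce a twofold error between group averages, which is much more than we'd expect from ordinary run variation spread across these slides.

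Next we look at the thin side of the comparison, since each set has about 35 patients but only seven or eight controls. If we take a rough standard deviation of one log2 unit between sera, including technical noise, each fold change has a standard error of about 0.4. The two sets could then easily differ by half a unit, but an expected value of 1.5 still sits about two and a half standard errors above our cutoff. We'd need a very weak spot or unusually variable controls to make a miss likely.

So we expect two positive log2 fold changes of similar size, roughly 1 to 2, and both should clear 0.5. The split is random and we've specified the protein in advance, so there is no reason for discovery to be systematically higher than confirmation.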